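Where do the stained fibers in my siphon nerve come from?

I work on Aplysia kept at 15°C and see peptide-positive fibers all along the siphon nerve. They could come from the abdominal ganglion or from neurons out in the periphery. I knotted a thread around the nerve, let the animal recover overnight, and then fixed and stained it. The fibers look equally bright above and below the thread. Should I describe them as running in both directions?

No, an unchanged nerve after one night is inconclusive. Transport rates make it tempting to expect a bright collar by morning, but the collar may not form, and disconnected axons can keep their staining for days.

Repeat the operation with a knot tight enough to interrupt the axons, and **keep the animal for three days before fixing**. Then look for the stretch that has lost staining, probably because its axons are degenerating. If the stretch attached to the abdominal ganglion dims, the cell bodies are mostly peripheral. If the stretch toward the siphon dims, they are mostly central. The other stretch need not get brighter.

You need an untied reference to tell dimming from brightening. Lacking a matching partner nerve, use siphon nerves from sham-operated animals, stained and imaged alongside.

The three-day figure comes from limited work on one peptide in the esophageal nerve, so add a later collection, say day five, if you can spare animals. Verify the source with biocytin backfills and immunostaining in several preparations, because small neurons fill poorly.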